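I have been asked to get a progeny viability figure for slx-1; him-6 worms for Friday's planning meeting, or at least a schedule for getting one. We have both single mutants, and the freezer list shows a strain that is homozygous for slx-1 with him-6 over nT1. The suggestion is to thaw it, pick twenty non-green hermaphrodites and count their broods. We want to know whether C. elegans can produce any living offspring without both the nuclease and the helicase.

It will have to be a schedule, because that frozen strain could give me a misleading answer. Balancing the sicker mutation seems natural, and the non-green worms will have lost nT1. Yet the parental balancer can still affect their apparent viability. With this genotype I should expect nothing to hatch by the nT1 route, but roughly a sixth of the eggs to hatch by the hT2 route. Two hundred mothers would share the same bias as twenty.

So my main job is to build slx-1/hT2; him-6, with GFP-marked hT2 covering the chromosome I mutation and him-6 homozygous. I will outcross the mutations at least four times first and freeze the stock promptly, because him-6 destabilizes the genome.

Next I will pick non-green L4s from green mothers and divide hatched eggs by eggs laid. Only these first-generation homozygotes count, as viability fluctuates afterward.

I need the single mutants alongside them, since the product of their viabilities is my expectation under independence. That should come to a little over a third. About half of that would mean a synthetic reduction in viability.

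Separately, I will try to keep the double homozygotes going without a balancer for several generations and genotype the survivors. A continuing line would be direct evidence against complete lethality. I will also repeat the work with a second slx-1 allele, to make a background suppressor less likely.

If my new stock gives no larvae, I will genotype offspring of unbalanced heterozygotes and test those. Until then I can only report no hatching from that named stock, with its balancer as a possible contributor. If routes disagree, I will show both and favor the one backed by propagation and the second allele.

Nobody knows the mechanism, the direct evidence is thin, and genetic background could play a part. I should not assume hT2 is always neutral either.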